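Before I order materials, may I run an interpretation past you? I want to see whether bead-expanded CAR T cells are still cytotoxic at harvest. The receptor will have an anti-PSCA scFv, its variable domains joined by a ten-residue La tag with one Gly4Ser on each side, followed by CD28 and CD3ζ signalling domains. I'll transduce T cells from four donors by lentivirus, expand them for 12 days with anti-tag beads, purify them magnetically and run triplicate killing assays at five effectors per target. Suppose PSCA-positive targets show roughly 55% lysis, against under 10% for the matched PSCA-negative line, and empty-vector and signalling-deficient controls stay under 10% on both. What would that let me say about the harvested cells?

Let's follow one T cell. For 12 days, beads engage the tag in its receptor, so it repeatedly signals, divides and internalises some receptor. It then passes through magnetic purification and meets its targets. It could arrive exhausted or short of surface receptor, but either would reduce killing, and we see 55% lysis. Neither effect is large enough to have abolished function.

Could it still be carrying beads, or be so activated that it kills indiscriminately? To explain our result, that would have to produce most of the lysis, and we would then see it on the matched PSCA-negative line. That stays under 10%. The empty-vector and signalling-deficient controls also argue against donor alloreactivity or binding alone.

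Could it have recovered a lost function after harvest? Days of rest might allow that, but purification followed directly by a conventional killing assay gives little opportunity, so we are testing essentially the harvested state.

We could therefore say that the harvested cells are cytotoxic, in a PSCA-specific manner that depends on CAR signalling, giving roughly 55% lysis at five effectors per target. That does not measure persistence or show that expansion cost no potency, but it answers your question, and you can order for this design.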